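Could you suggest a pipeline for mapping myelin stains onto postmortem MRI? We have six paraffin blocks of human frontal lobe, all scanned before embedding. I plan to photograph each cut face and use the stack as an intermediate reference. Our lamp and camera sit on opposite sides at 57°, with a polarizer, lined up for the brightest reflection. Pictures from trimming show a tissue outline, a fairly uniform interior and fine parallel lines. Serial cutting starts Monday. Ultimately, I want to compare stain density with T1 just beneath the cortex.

Lining up for the brightest reflection is probably why the interior looks uniform. Exact Brewster alignment isolates the surface, but seems to record mostly the wax finish, including knife lines. Your registration needs the gray/white boundary, and you cannot rephotograph a face after cutting it away.

1. Before Monday, expose both tissue types. Leave the camera and polarizer fixed, passing s-polarized light. Raise a broad lamp a few degrees and aim it down at the block.
2. Compare several offsets on that face. Keep the best contrast with negligible buried tissue visible, even though stripes remain. The evidence is qualitative, and no standard offset exists.
3. Lock the lamp and identify white matter anatomically, since the brightness order may have reversed.
4. Use a telecentric lens and correct foreshortening with an affine fit to a grid photographed in the cutting plane. Translate frames only along the microtome's travel, and normalize columns against their neighbors to reduce stripes.
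5. Check side views for depth smearing. Register MRI to the stack nonlinearly in 3D with modality-independent neighborhood descriptors, then match sections in 2D.

Inspect the subcortical boundary locally before sampling T1, because good overall overlap can conceal small misalignments.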